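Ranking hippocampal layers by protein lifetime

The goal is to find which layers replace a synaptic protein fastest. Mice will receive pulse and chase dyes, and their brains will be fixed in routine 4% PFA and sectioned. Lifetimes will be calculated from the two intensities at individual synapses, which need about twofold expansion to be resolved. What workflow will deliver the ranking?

1. Image a spare section first. Lifetimes depend on well-resolved synapses, and expansion results differ between labs.
2. Anchor for 1 hour in acryloyl-X (0.033 mg/ml in PBS) so proteins attach to the gel.
3. To infiltrate, shake on ice for 30 minutes in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Change nothing, since another recipe typically cracks or deforms unsoftened brain in water.
4. Polymerize in a chamber (37°C, 1 hour), trim, and wash in pure water (three times, 1 hour each). Omit the customary protease or hot SDS, because this gel doubles brain without them and without visible cracks.
5. Reimage, checking integrity and landmark distances in every layer. Compare each dye's background-subtracted sum through matching tissue, because full retention is unproven and unequal loss would bias lifetimes.
6. If damage appears, stop and review recipe, fixation and thickness. If the spare is intact, evenly doubled and measurable, expand the rest unsoftened, calculate lifetimes and rank the layers.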